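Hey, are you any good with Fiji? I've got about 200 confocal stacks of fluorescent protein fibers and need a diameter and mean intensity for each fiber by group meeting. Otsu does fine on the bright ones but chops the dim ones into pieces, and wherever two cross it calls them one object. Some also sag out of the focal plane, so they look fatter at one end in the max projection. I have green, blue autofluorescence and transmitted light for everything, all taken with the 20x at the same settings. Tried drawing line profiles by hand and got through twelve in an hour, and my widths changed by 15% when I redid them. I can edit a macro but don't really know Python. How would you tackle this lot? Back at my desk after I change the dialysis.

I'd use Fiji's Ridge Detection plugin (Biomedgroup update site), which follows lines and copes better with dim fibers than Otsu. Run it on green max projections, with line width near your typical diameter, and save the centerlines as ROIs. Discard points near crossings, and check overlays so split fibers count once.

Have a macro step along each centerline, pick the sharpest z slice locally, and fit a perpendicular profile for full width at half maximum. That handles the sag and doesn't depend on brightness. Take background-subtracted intensity from those same raw slices, then report median width and mean intensity per fiber.

Tune on ten stacks before batching. Widths near 1 µm or below will be inflated by blur at 20x. If time runs short, click one clean stretch per fiber and let the macro measure it.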